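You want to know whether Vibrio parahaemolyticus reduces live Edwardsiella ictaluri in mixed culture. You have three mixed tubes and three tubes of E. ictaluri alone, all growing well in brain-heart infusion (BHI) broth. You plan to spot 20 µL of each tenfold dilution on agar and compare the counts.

**1. Which agar should you pour, and why?**

Use BHI with 100 U/mL bovine liver catalase for every sample. Plain BHI can yield patches of E. ictaluri, whereas catalase restores countable colonies, probably by removing peroxide. Add fresh, filter-sterilized enzyme after cooling the autoclaved agar to 45–50 °C. Milligrams per litre equal 100,000 divided by the powder's U/mg.

**2. Would matching counts on plain BHI validate a selective agar?**

No, because both could be missing the same isolated cells. Supplement the selective agar and compare it with nonselective catalase agar. You may not need selection if the Vibrio does not overgrow and pure cultures confirm that the yellowish E. ictaluri colonies are distinguishable.

**3. How will you know that the counts are usable?**

The evidence comes from a single strain without dose testing, so first spot yours with and without catalase. Incubate at 30 °C and read overnight and at 48 hours. Look for stable counts of separate colonies that drop about tenfold per dilution. Patches followed by empty spots suggest failed recovery. From good spots, calculate CFU/mL as mean colonies × dilution factor ÷ 0.02.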